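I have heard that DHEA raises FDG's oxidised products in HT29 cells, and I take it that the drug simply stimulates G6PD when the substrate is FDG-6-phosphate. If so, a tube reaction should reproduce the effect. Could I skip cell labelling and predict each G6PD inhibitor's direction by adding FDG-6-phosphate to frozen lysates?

Label intact cells, comparing each inhibitor with vehicle. Accumulated product equals formation minus removal, and formation depends on tracer supply as well as enzyme activity. Substrate-dependent stimulation is therefore only one possible explanation. Lysis eliminates transport, alters regulation and can hide FDG oxidation altogether.

Glucose-6-phosphate assays can mislead too: the inhibitors DHEA and G6PDi-1 raise HT29's uptake and oxidised share, although G6PD knockdown alone lowers that share and H6PD knockdown barely moves it. Labs' results differ, so measure the direction yourself, and assign the enzyme through separate, immunoblot-confirmed knockdowns.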